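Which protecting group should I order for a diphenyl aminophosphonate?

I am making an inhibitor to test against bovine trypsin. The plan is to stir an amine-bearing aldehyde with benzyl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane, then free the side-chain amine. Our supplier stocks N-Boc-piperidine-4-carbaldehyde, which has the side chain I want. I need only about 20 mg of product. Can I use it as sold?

Best answer: Yes, use it as sold. Boc causes trouble in this Birum-Oleksyszyn condensation when the aldehyde is an open chain such as 5-aminopentanal. With one Boc group that compound cyclises, and with two it yields 5% or less, so its nitrogen has to be carried as an azide. Your nitrogen is already in a piperidine ring and has no N–H with which to close onto the aldehyde. Run the condensation as planned, budget for roughly 30–50%, and remove the Boc group with acid afterwards in the usual way.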